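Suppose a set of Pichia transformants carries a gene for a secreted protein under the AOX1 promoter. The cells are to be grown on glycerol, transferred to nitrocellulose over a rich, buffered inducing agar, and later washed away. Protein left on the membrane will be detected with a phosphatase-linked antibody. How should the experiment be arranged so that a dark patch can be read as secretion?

Begin with what makes the color. Until the stain saturates, roughly:

patch color = background + color from captured product.

Background includes a faint stain from host phosphatases during longer development. To estimate it, we need cells handled identically whose product term is zero.

Leaving out methanol seems to provide them, but only if it really eliminates detectable product. For a strong secretor it may not. Dense patches of an albumin-secreting GS115 MutS strain over buffered complex agar are as dark with none added as with 1%. Subtract one from the other and a good producer scores zero.

An empty-vector strain has no product gene, so its product term is zero on any plate. Therefore:

evidence of product = candidate color − empty-vector color on the same membrane.

This comparison controls for staining specificity. Whether omitting methanol removes the signal is a separate question, and the steps for answering it follow from the same relation.

1. Each membrane needs its own background, so replicate both candidate and empty-vector cells onto all of them.
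2. Methanol can travel as vapor, so use an inducing plate, a 0% plate next to it, and a sealed 0% plate incubated elsewhere.
3. Color depends on development time, so wash off the cells, stain the membranes together, and photograph early and late. A difference that closes with time indicates saturation.
4. Inspect the empty-vector patches. If they are dark, fix the background before going on.
5. Find where the candidate exceeds them. If it does so only with induction, omitting methanol is a valid control. If it also does on the nearby 0% plate but not the remote one, suspect vapor. If it does on the remote plate, the signal needs no added methanol and that control fails.

Finally, color on a membrane does not guarantee detectable protein in broth. Select clones that exceed the empty-vector patch and confirm them by Western blot of their supernatants.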